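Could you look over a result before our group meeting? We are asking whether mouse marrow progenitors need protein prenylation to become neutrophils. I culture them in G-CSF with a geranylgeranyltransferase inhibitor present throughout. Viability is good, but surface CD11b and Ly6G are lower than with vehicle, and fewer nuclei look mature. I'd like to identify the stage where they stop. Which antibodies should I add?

First establish that they stop. Every extra surface marker needs vesicle trafficking, which uses prenylated proteins. In HL60 cells, continuous exposure to the prenylation inhibitor L-778,123 suppresses surface CD11b, lobulation and respiratory burst while granulocytic transcripts still rise strongly. That evidence covers one drug and one line, with an inferred mechanism, so test it in yours:

1. Culture cells with and without inhibitor in both maintenance and G-CSF media.
2. At your usual endpoint, measure Itgam, Itgb2 and Jaml by RT-qPCR, checking that G-CSF alone induces them. Substitute other neutrophil genes if necessary.
3. Subtract a verified stable reference's Ct from each target's, then subtract the untreated value to get ΔΔCt. Report 2^(−ΔΔCt).
4. Wash parallel inhibitor and vehicle cultures at 24 hours, restore G-CSF, and assay markers and burst at the endpoint.

Transcripts that track the G-CSF control, well above both maintenance cultures, mean the program is proceeding. Markers and burst after washout support that, even with round nuclei. Claim arrest only if viable cells also fail to induce the mRNAs across independent preparations.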